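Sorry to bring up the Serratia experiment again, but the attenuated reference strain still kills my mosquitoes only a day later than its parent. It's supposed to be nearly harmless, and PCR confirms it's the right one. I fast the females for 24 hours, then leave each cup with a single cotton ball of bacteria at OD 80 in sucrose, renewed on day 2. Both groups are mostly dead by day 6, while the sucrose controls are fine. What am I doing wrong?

The likeliest problem is that they have no clean water. OD 80 is a thick slurry, and after a 24 hour fast it's their only drink. That can cost mosquitoes on a mild strain far more days than those on its parent, squeezing the curves together. The mechanism is uncertain: they may refuse it, need extra water after gut damage, or keep reinfecting themselves out of thirst. It can also dry out while the bacteria consume the sugar. Your controls' sucrose doubles as clean water, so their survival doesn't rule out thirst.

Give every cup, including controls, a second cotton ball of sterile water, changed daily and placed so nothing wicks between them. Keep matched cups without water for both strains and the control, and report the conditions separately. Water may reduce bacterial intake, so plate about six guts per group from spare cups at 24 to 48 hours, and again later. Better survival with similar loads suggests water stress, while lower loads could mean less exposure or clearance.

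To check for starvation, add blue food dye, include heat-killed cells at OD 80 and a water-only group, and inspect abdomens after a few hours. Little dye and deaths tracking the water-only group point to starvation. If heat-killed cells kill too, infection isn't needed to explain your result.

If both live strains still kill quickly despite water and full blue abdomens, suspect overdose or a spoiled meal. Attenuation is relative, and carried-over medium and secreted products could contribute too. Wash the cells and compare both strains at OD 0.1, 1 and 10, with three cups of about 20 each and water throughout. Fast for 12 to 16 hours, offer bacteria for no more than 24, then switch to clean sucrose, changed daily, following only visibly fed females. Plate the suspensions and a few freshly fed females, since equal OD needn't mean equal live dose. Pick the lowest density at which the parent kills convincingly, as it may barely kill at the low end.

If the strains still match across doses with equal intake, check the original host and infection route, because attenuation shown in another insect, or by injection, may not carry over.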